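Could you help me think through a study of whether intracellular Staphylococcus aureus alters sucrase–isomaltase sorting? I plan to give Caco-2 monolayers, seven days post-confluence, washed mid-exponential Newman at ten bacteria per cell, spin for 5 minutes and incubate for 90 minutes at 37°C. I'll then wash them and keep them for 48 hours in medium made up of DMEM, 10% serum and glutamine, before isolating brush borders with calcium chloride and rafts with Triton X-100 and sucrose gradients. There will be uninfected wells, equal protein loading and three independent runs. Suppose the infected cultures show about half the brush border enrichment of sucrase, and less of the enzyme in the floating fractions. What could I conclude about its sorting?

The difficulty is that your 48-hour medium contains nothing to kill extracellular bacteria. Washing leaves some attached staphylococci, and they grow well in DMEM with serum. Even at a doubling time of roughly an hour, a few thousand survivors could become around a billion within a day. Expect turbid, acidic medium, depleted glucose and a damaged or detaching monolayer well before harvest.

That damage could produce both findings. Injured enterocytes lose microvilli and polarity, lowering brush border enrichment, while disrupted membranes change what floats after Triton extraction. Equal protein loading cannot correct this, especially with bacterial protein in the samples, and three runs would simply repeat it.

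After invasion, kill extracellular bacteria with gentamicin, at roughly 100 µg/ml for an hour, or lysostaphin, then maintain a low dose. Plate supernatants and lysates to confirm that the infection is intracellular, and check LDH release, barrier integrity and another brush border marker, including at earlier times.

As planned, you could conclude nothing specific about sorting, because bacterial overgrowth and general cell injury are the likeliest explanation.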